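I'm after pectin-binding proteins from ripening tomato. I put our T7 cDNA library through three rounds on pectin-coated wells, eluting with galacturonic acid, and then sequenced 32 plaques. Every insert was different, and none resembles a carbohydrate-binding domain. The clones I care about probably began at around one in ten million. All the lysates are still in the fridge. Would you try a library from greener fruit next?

Keep this library and carry it on to round eight. Sugar-binding phage may gain only about 15-fold per round, which would put your clones near one in 3,000 today. Finding none among 32 plaques is expected.

The total needed is log(target odds / starting odds) / log(gain), where odds mean your clone relative to all other phage. Reaching 10% from 10⁻⁷ takes about six rounds at 10- to 15-fold, so watch for repeated inserts from round five. That gain is unverified for pectin, so check it with a known binder spiked into insertless phage.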